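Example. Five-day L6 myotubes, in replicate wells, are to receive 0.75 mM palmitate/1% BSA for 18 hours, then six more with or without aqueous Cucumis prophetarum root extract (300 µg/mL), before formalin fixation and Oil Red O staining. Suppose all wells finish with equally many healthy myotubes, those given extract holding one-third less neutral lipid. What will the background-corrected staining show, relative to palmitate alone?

Oil Red O partitions into neutral lipid, chiefly the triglyceride droplets that myotubes accumulate when supplied with palmitate. Once background is subtracted, the retained dye is roughly proportional to the amount of that lipid in the well.

A crude extract at 300 µg/mL, added on top of a substantial palmitate load, raises the question of toxicity, because dead or detached myotubes would lower the signal even if each survivor held just as much lipid. For that to explain a decrease, the extract wells would have to contain fewer cells or damaged ones. Here all wells finish with equally many healthy myotubes, so cell loss contributes nothing, and staining per well reflects lipid per myotube. Both groups also share the same 24 hours of palmitate and BSA, followed by the same fixation and staining.

The signal will therefore follow the difference in stored lipid. Under the microscope, the extract wells will show an equally intact layer of myotubes containing fewer or smaller red droplets. Their background-corrected Oil Red O staining will be about one-third lower, or roughly 67% of the value for palmitate alone.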